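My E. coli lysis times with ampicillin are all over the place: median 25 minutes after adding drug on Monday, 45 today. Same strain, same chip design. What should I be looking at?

My first suspect is the ampicillin, especially if today's solution came from the same tube or bottle as Monday's. Growth rate is a close second, and you can check that now by measuring elongation before drug addition in both movies. If it matches, look at the drug and its delivery. If it was slower today, look at the cells and temperature.

- The drug may have lost potency. Ampicillin degrades in solution, particularly when warm or repeatedly thawed. Make a fresh 100 mg/ml stock of the sodium salt in water, keep single-use aliquots at -80 °C, and dilute just before use. Working near the MIC magnifies small losses, so use five to ten times the MIC if the experiment allows.

- The cells may have been growing more slowly. Lysis rate tracks growth rate closely, so a culture barely out of lag phase or a cool chip could explain this. Dilute overnights at least 1:500, load at an OD600 of 0.2 to 0.3, and allow 30 to 60 minutes of growth on the chip. Keep to one medium batch and measure temperature at the chip, since an unheated oil objective can cool it by several degrees.

- The drug may have arrived late. At 2 µl/min, an extra 40 µl of tubing volume accounts for your whole difference, and bubbles or leaks add delay too. Keep tubing lengths fixed, switch close to the inlet, and add about 1 µM fluorescein to the drug so that you can define time zero by its arrival.

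The existing lysis curves offer another clue. The same shape shifted by twenty minutes suggests late delivery, while a stretched curve suggests weaker drug or slower growth.

Next time, run old and fresh ampicillin side by side on one culture, with the tracer in both. If both are still slow despite normal growth and prompt arrival, restreak from the freezer and check the MIC.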